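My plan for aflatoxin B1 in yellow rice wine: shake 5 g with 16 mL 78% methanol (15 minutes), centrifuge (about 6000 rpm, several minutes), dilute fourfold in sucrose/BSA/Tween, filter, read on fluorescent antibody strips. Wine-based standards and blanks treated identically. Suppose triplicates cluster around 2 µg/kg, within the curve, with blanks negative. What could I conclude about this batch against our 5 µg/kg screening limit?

Aflatoxin B1 extracts well into aqueous methanol and competes with the test line for labelled antibody, so more toxin gives a weaker line. The fourfold dilution brings methanol down to roughly 15%, which such strips generally tolerate, and leaves the wine diluted about 17-fold overall. Identically processed wine standards account for both dilution and recovery, so no further correction is needed.

Could the method read low enough to hide a failing batch? A true 5 µg/kg would have to appear as 2, a 60% shortfall relative to standards in the same kind of wine, handled the same way. That is far beyond ordinary strip variation of roughly 10–20%. Agreement among triplicates argues against a faulty strip or pipetting slip, and negative blanks show no appreciable background. A mixed liquid also lacks the hot spots that make grain hard to sample.

Conclusion: the batch contains about 2 µg/kg aflatoxin B1, detectable but comfortably below the 5 µg/kg limit. Record it as passing the screen, with the triplicate mean and spread.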